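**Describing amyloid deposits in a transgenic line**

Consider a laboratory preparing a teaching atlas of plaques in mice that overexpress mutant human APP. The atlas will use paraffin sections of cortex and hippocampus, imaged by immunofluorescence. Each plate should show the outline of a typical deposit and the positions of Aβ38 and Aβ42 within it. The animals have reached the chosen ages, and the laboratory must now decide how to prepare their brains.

The most consequential choice is the fixative. In APP knock-in mice, routine paraformaldehyde (PFA) followed by formic acid can make plaques look diffuse and leave Aβ38 hazy or undetectable, even though human plaques tolerate similar handling. Bouin's or Davidson's fluid gives solid plaques. The evidence is qualitative and limited to two knock-in lines, with Davidson's tested in only one, so an overexpressing line calls for a pilot.

Prepare Bouin's from saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry and must be kept wet. Alternatively, prepare Davidson's from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3.

Perfuse with saline and immerse the brain at once for one day, starting with twenty tissue volumes at room temperature. For the pilot, divide a few brains and place one hemisphere of each in 4% PFA. Reserve separate tissue for nucleic acid work, which acidic fixatives compromise.

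Pass the tissue through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, allowing one hour per bath. Embed it and cut at about 6 µm. Treat dewaxed sections with 98% formic acid for four minutes. Citrate autoclaving is a poor substitute, since in NL-G-F knock-in tissue it barely reveals Aβ42 and leaves PFA-fixed Aβ38 diffuse.

Stain with an N-terminal Aβ antibody, and double-label Aβ38 and Aβ42. Aβ42 changes little with fixation, so on its own it can conceal poor preservation. Compare plaque edges and Aβ38 signal between paired hemispheres under identical imaging settings. Confirm dense cores with thioflavin S on adjacent sections that have received no formic acid.

If the PFA halves are hazier, prepare the atlas with the acidic fixative. A feature that varies between fixatives should never be presented as characteristic of the line.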